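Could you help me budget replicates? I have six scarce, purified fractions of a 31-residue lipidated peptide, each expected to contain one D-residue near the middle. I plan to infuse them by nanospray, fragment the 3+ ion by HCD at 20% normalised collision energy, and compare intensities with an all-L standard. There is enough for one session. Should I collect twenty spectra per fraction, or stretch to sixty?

Your calculation assumes that the ion being measured responds to the difference you want to find. Repetition narrows the scatter around a response, but if the chosen conditions give no useful response, it only measures that absence more precisely. Clean, plentiful peaks won't warn you.

Here the assumption concerns the 3+ precursor. In the 31-residue lipidated peptide on which this method rests, 3+ fragments well without revealing the sites, whereas 4+ reveals central ones. Nobody knows why. You could therefore use up all six fractions on sixty spectra apiece and locate nothing.

Isolate 4+ instead, keep 20% energy, and budget about twenty spectra per fraction under identical conditions. Allow time for independent reference runs, which should differ from each other by nearly zero. Divide each fragment's intensity by the total of matched b and y ions, keeping charges separate, and subtract the reference value. Use the replicates to t-test the doubly charged y ions. The strongest significant gain marks a cleavage about one or two bonds C-terminal to the D-residue, so report a window of about three residues there.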